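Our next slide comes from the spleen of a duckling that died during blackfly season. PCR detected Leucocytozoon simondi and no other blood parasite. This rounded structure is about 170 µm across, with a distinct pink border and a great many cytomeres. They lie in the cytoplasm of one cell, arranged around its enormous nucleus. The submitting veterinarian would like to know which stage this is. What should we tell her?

We tell her that it is a megalomeront, and I want you to be clear about why we can.

Size, a border and cytomeres would not have been enough. Ordinary meronts can crowd together inside a blood vessel until the vessel wall passes for a capsule. You have to consider that whenever a big, walled Leucocytozoon structure shows no enlarged host nucleus. In that situation, you would cut more levels, stain for smooth muscle actin, and hunt for a lining, luminal red cells and branches before committing yourself.

Now look at where these cytomeres sit. They share the cytoplasm of a single cell, and that cell's enormous nucleus is right in front of you. We call that nucleus the central body. A collection of separate meronts in a vessel would not be organized this way. We already have the defining feature, so an actin stain would cost time without changing our answer.

Measure the structure, describe any reaction in the surrounding spleen, and report it from the H&E.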